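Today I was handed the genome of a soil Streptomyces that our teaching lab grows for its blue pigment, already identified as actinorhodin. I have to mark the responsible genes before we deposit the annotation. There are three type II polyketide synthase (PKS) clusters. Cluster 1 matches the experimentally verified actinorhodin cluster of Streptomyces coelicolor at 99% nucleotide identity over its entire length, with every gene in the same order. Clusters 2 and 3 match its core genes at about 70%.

Most people would start by taking the best match to the published cluster, and here that is right.

That choice becomes unreliable when several candidates match a few core genes at moderate identity. Those genes reflect ancestry more than final structure, so the real producer can score lower on all of them. If a weaker match held the genes for the product's distinctive decorations, I would first propose that it made the whole molecule.

But cluster 1 is nearly identical to a complete, verified cluster, tailoring genes included. I have no reason to promote either rival, so I will proceed as usual.

1. I will check that the ketosynthase, chain length factor, acyl carrier protein and tailoring genes have intact reading frames.
2. I will annotate cluster 1 as the actinorhodin cluster by homology, recording the reference, identity and coverage. The other two keep their products unassigned.

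That is enough for the deposit. If we later need experimental proof, the work continues as follows.

3. I will compare transcripts from all three clusters in blue and nonproducing cultures, expecting cluster 1 to track the pigment.
4. I will inactivate its ketosynthase, confirm by LC-MS that actinorhodin disappears, and complement the mutant to restore it.
5. To test sufficiency, I will express the entire cluster in a host lacking its own copy, with and without extra pathway activator, since a transferred cluster can stay silent.

Evidence on how well core gene rankings predict products is limited and mixed, so anyone reusing these notes should check that their own alignment covers the tailoring genes and that their reference was tested experimentally. Mine meets both conditions, and cluster 1 goes into the annotation.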